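A yeast geneticist would naturally expect the two strongest DNA-nicking guides to expand a gene array fastest. Yet pairing a strong guide with a moderate one can add more copies, possibly because breaks at both ends at once hinder repair. Guides are therefore chosen by copies actually gained.

Similarly, making light-reactive peptides assemble more firmly can reduce their polymerisation, probably by disturbing the required alignment. Stiffness before illumination is a poor guide to the outcome. In both fields, apparent vigour can increase while the wanted product declines.

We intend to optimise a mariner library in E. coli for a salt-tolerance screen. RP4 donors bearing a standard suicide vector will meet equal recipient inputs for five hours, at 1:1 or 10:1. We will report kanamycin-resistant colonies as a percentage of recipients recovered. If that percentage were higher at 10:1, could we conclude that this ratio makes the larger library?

The stronger treatment is being judged by a proxy, which can keep improving after side effects have begun to reduce real output. Donor excess corresponds to stronger nicking, and the percentage to initial stiffness. If the edited share doubled while survivors fell tenfold, we would favour a library one-fifth the size.

The conclusion therefore does not follow. Standard vectors confer no entry exclusion, and surplus donors can kill recipients through repeated mating. Report edited cells per mating, together with survival relative to a donor-free control. Repeat both ratios in triplicate with a vector expressing RP4 trbK from inside the transposon, which shields recipients after transfer. If survival falls at 10:1 and trbK restores it, killing is indicated. Choose by absolute yield, confirmed by counting unique insertions.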